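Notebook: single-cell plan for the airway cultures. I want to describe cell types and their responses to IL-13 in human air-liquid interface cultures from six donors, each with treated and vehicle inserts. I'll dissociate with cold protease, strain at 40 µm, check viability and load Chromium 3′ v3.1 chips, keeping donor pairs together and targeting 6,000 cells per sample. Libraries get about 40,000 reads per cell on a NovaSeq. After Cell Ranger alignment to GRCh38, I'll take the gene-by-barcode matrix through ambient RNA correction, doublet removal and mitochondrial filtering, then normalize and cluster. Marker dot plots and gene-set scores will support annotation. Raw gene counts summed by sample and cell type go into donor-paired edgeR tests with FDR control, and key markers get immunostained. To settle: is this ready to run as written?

Counts from this chemistry represent captured polyadenylated transcripts, read near their 3′ ends and assigned to droplets. They are poorly suited to distinguishing most splice isoforms, but cell identities and the main IL-13 responses are expressed as differences in whole-gene abundance. The measurement therefore fits the stated aim.

One way to see a false response is through RNA released by fragile secretory cells. Treated cultures could shed abundant goblet transcripts into the suspension, making basal or ciliated cells appear to induce them. Doublets could similarly imitate transitional cells. The plan addresses both before clustering. Some ambient signal may persist in the raw sums, but immunostaining provides an independent check on where the key markers reside.

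Handling could also create or hide differences. Cold protease limits transcription induced by dissociation, and keeping donor pairs together prevents chip effects from tracking treatment. Mucus, straining and mitochondrial filtering may reduce recovery of some cells, so captured proportions will only approximate the intact epithelium. However, single airway cells generally pass a 40 µm mesh, viability is checked, and an exact census is not the goal. Ionocytes and tuft cells may be too scarce for strong tests, but 6,000 cells per sample at this depth should resolve the major populations.

IL-13 also shifts cells toward a goblet state, so a change in composition could masquerade as altered expression. Summing within cell types removes much of that confusion, and annotation from several markers and gene sets reduces reliance on any single inducible gene. Shifts among states within a type remain a legitimate part of the response. If IL-13 did nothing, paired samples should differ mainly by insert and sampling variation, which donor-paired edgeR tests on unnormalized sums are designed to accommodate.

None of these risks is likely to undermine a description of the main cell types and their responses. With fairly high confidence, the plan is ready to run as written.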